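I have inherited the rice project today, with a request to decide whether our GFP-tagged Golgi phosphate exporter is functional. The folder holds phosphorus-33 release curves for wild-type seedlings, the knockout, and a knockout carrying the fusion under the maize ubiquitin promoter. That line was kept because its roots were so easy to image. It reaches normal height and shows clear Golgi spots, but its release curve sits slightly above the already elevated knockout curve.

What catches my eye is that our only rescued line has a strong promoter and was picked for brightness. I cannot read its curve as failed complementation. The knockout apparently secretes phosphate stranded in the Golgi, while an overexpressor can lose just as much, probably through a little transporter at the plasma membrane. Normal height and Golgi spots leave that possibility open.

My priority is to get two or more native-promoter lines in the knockout and check their transcripts against wild type. I will run them beside the existing three genotypes, loading for about two hours, washing cold, and following release into unlabeled phosphate. Fractional efflux is medium counts divided by medium plus tissue counts. If it returns to normal at native expression, the fusion works.

The ubiquitin construct becomes its own experiment. I will compare it with empty vector in wild type, where a rise would show gain of function. I will also check sulfate release for general leakage, and look for faint surface signal using an outline stain and identical imaging settings. Not every Golgi transporter behaves this way, so I need to test ours.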